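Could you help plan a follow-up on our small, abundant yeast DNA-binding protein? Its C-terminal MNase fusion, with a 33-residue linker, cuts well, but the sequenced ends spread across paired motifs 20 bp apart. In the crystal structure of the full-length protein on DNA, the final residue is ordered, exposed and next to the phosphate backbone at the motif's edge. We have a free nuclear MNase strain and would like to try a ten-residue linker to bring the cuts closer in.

Go ahead with the ten-residue construct. Shortening causes trouble when another domain holds the tagged end away from DNA, and it does little when a long flexible tail dominates the tether. Your structure puts an ordered terminus right beside the backbone, so neither applies. The linker accounts for most of the enzyme's freedom, making it a sensible thing to adjust.

1. Fuse mature MNase (residues 83–231) to the same C terminus through the ten residues, and verify the junction. You have no reason to switch ends. Carry your existing strain through the experiment as the reference.
2. Do the routine activity gel before making further strains. Permeabilise the cells and compare samples with and without calcium. An abundant working fusion should produce a smear by about 2.5 minutes, while free MNase leaves the DNA largely intact.
3. Stop digestions at several times from 10 to 60 seconds. Choose the one with the greatest enrichment over background at known sites, which is often 30–40 seconds. Avoid incubations of several minutes for the libraries, as they accumulate background and cuts at weak motifs.
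4. Count fragment ends at every position, multiply by genome size and divide by the number of mapped fragments. Subtract the free MNase track after scaling it in the same way.
5. For each fusion, average the corrected signal around the same strong, isolated motifs, flipped to a common orientation. Compare the width of the peaks and their distance from the motif. Note whether a lone site is cut on one side, on both, or internally as well.
6. Read the paired sites against that profile, and mutate each motif individually to establish which cuts depend on it.

The structure cannot tell you how much narrowing you will get, but step 5 measures it directly. If the new fusion gives tighter peaks with good signal, use it for the rest of the project.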